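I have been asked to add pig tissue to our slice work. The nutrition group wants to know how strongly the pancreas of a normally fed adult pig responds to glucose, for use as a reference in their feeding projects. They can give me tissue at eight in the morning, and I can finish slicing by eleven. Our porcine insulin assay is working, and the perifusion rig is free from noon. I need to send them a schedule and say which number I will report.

I should give the slices about 24 hours in well-oxygenated culture before taking the reference measurement. In human pancreatic slices, cutting temporarily dampens the insulin response to glucose, and the usual few hours of equilibration do not seem to undo that. Pig tissue goes through the same blade, so using the noon slot could make a healthy animal look like a poor responder.

I will start from the human conditions, with coated gas-permeable dishes at 30 °C, protease inhibitors, and fresh medium every 8–12 hours. Submerged transwells could leave the cores short of oxygen overnight. The following day I will equilibrate, wash out and run low glucose, high glucose, low glucose and KCl. I will normalize each fraction to mean basal insulin and report the area under the glucose response, alongside absolute secretion.

The human evidence is slim, and applying it to pigs is my own extrapolation. For the first animals, I will therefore assign consecutive slices alternately to same-day and next-day runs and compare within each pig before fixing the schedule.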